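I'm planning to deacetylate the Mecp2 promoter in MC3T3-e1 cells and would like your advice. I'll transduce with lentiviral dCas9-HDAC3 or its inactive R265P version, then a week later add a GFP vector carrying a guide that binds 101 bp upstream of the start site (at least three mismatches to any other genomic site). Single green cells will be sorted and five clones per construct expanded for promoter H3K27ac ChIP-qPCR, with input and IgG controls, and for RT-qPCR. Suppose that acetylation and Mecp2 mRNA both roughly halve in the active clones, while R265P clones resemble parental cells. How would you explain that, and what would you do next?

My first question is whether a bulky protein sitting 101 bp upstream of the start site could repress Mecp2 just by obstructing it. It could, but R265P puts essentially the same bulk in the same place, and those clones resemble parental cells. Provided the two fusions are expressed comparably, obstruction cannot explain the halving. That comparison also covers transduction, sorting and clonal expansion.

Next I wonder about binding elsewhere. dCas9 tolerates mismatches, and R265P would not control for deacetylation at those sites. To explain this result, though, the fusion would have to occupy a site with at least three mismatches long enough to alter a gene that happens to regulate Mecp2, and that indirect effect would have to outweigh its action at the perfectly matched promoter. With acetylation falling at the intended target, I think that is unlikely.

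I also consider whether extra HDAC3 activity could lower acetylation regardless of the guide. The cells already contain abundant deacetylase activity, and HDAC3 needs NCoR or SMRT for activation, so untethered fusion seems much less likely to halve the signal than enzyme concentrated at the promoter. It is easy to check in the follow-up.

I would read the result as targeted HDAC3 activity deacetylating the Mecp2 promoter and reducing expression about twofold. Partial repression is reasonable, since acetyltransferases keep opposing it. I would not single out H3K27 as the causal residue, because HDAC3 also removes other acetyl marks. Next I would confirm comparable fusion levels and promoter occupancy, and test the active fusion with a second promoter guide and a non-targeting guide. I would then map H3K27ac across the flanking region and a few unrelated promoters, and blot for MeCP2 to see whether the protein falls too.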